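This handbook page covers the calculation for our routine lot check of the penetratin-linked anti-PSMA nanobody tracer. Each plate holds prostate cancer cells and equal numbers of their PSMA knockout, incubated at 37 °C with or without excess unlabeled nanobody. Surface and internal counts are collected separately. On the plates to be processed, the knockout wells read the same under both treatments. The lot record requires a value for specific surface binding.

Counts in these wells come from tracer on the receptor plus tracer adhering elsewhere on the cell. With penetratin conjugates, unlabeled nanobody sometimes lowers the second component too, and the decrease on receptor-negative cells must then be deducted. Our knockout readings do not move, so the standard calculation applies.

1. Convert surface counts to percent of added activity per matched cell amount. This makes lots of different activity comparable.
2. Average the replicates for each treatment and find their standard errors, so that the record reflects scatter between wells.
3. Subtract the blocked mean from the unblocked mean on PSMA-positive cells. Background that the blocker leaves alone cancels in this step, even when it is large.
4. Combine the two standard errors in quadrature, because both means contribute uncertainty.
5. Record the difference as specific surface binding, and divide it by the unblocked mean if a fraction is wanted. File the knockout readings with it, since they show why no further deduction was needed.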